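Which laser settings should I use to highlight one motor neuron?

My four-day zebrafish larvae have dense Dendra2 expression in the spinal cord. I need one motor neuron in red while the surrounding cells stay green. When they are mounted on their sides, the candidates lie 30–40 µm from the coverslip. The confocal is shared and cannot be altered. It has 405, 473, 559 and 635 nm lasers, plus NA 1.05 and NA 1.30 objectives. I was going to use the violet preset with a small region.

Skip that preset. A small region limits conversion sideways, but 405 nm still marks neurons over and under yours. You want primed conversion with simultaneous blue and red light. You may hear that it requires optics to separate the beams, but with 635 nm and high NA it doesn't.

Pick the NA 1.30 objective, which should give a zone 4–8 µm thick at your depth. With the 1.05 lens, the zone would exceed a typical soma. Mount closer if you can.

Get 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample. For 20 mW sources that is roughly 0.2% and 100%, but use a meter. Draw a 4–5 µm circle mid-soma and scan at maximum speed, about 2 µs per pixel, for several seconds to a minute. Look with 559 nm between rounds. If it's dim, add time, because extra blue just bleaches it.

Evidence in live fish is limited to examples, so check side views for stray red cells and confirm the neuron's health before any recordings.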